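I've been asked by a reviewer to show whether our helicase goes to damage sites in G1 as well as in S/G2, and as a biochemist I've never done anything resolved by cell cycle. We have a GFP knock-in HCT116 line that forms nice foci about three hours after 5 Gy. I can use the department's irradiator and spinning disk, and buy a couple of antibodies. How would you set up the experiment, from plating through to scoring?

I'd keep the cells asynchronous and assign each nucleus a phase using EdU and DAPI, which avoids synchronisation artefacts. Include a mitotic block, because cells irradiated in G2/M can divide and carry foci into EdU-negative G1 daughters.

Plate on coated #1.5 coverslips two days ahead, aiming for 50 to 60% confluence. Add 50 ng/mL nocodazole or vehicle an hour before 5 Gy or sham treatment, giving four sets, and 10 µM EdU 30 minutes later. Leave both in until fixation at three hours, so any cell that replicates is labelled. Fix in 4% paraformaldehyde for 10 minutes, permeabilise in 0.5% Triton, and click on a far-red azide. The copper quenches GFP, so stain afterwards with anti-GFP in green, plus anti-gamma-H2AX in red to mark damage.

Take z-stacks at 60x with fixed settings, including untagged cells to set background. In CellProfiler, plot integrated DAPI from sum projections against EdU, excluding mitotics. Positive cells are S phase, negative 2N cells are G1, and negative 4N cells are G2. Score helicase foci per nucleus and their overlap with gamma-H2AX in about 200 cells per phase per set, in each of three experiments. Compare each phase with its own sham, and report the fraction of damage foci carrying helicase, since G2 cells have twice the DNA to break.

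G1 foci that persist in nocodazole support recruitment in G1, while those that vanish were probably inherited. Check that your dose eliminates anaphases in shams without suppressing foci in irradiated S/G2 cells.

If you'd rather skip click chemistry, use native GFP and stain for geminin, which marks S/G2. With the same block and DAPI gating, that's enough if you don't need to separate S from G2.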